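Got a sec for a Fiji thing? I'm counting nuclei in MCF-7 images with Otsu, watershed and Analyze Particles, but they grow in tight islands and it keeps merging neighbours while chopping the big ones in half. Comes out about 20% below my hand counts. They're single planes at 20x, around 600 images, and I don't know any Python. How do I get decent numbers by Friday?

I'd switch to StarDist, which runs in Fiji without any Python. It recognises nuclear shapes, so it handles touching and unusually large nuclei much better than watershed.

Under Help, Update, Manage Update Sites, tick StarDist, CSBDeep and TensorFlow, apply the changes and restart. Run StarDist 2D on the nuclear channel with the "Versatile (fluorescent nuclei)" model, default normalisation, probability around 0.5 and overlap 0.4. Send the output to the ROI Manager, where the number of ROIs is your count.

Tune it today on five images, including your tightest islands:

- If big nuclei still split, downscale the images by half, since the model struggles with very large objects.
- If dim nuclei are missed, lower the probability to 0.3 or 0.4.
- If crowded neighbours go missing, raise the overlap threshold to 0.5 or 0.6.
- If debris gets counted, raise the probability or apply a minimum area.

Then freeze the settings and compare against hand counts on ten other images spanning your conditions, treating edge nuclei the same way. Within about 5% is decent, provided the error is similar between groups. Check the outlines too, because splits and merges can cancel out.

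For the batch, open the Macro Recorder, process one image and paste the commands into Process, Batch, Macro. Replace the recorded filename with the result of getTitle(), put roiManager("reset"); at the start, and finish with print(getTitle(), roiManager("count")); to list the counts. Try ten files, run the rest overnight and save the Log window.

If StarDist won't run, which is a known problem on Apple Silicon Macs, give it an hour at most and move to QuPath. Its built-in Cell Detection has adjustable smoothing and size limits, and it can generate a batch script from your clicks. It's still watershed-based, so repeat the hand count check before running all 600.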